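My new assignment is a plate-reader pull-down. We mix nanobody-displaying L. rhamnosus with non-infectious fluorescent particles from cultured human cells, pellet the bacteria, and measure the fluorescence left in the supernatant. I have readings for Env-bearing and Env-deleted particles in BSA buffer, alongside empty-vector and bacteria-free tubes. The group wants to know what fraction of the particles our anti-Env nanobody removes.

Anything that sticks gets pelleted. Env-deleted particles may stick more than Env-bearing ones, probably because bacterial lectins grip producer-cell glycoproteins, so their loss can exaggerate background. I'll include 50 mM methyl-α-D-mannopyranoside during binding, controls included, and match inputs by p24. Removal equals 1 minus the ratio of sample to bacteria-free supernatant fluorescence, after blank correction. The nanobody's share is display minus empty-vector removal of Env-bearing particles. The benefit isn't established for every preparation, so parallel sugar-free tubes will show whether Env-deleted removal drops while the nanobody's share survives.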